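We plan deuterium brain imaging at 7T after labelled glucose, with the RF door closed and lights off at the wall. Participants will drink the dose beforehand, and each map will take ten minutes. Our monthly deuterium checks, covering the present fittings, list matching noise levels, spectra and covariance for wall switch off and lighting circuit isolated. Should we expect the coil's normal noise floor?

Many people would first worry about interference from an infusion pump, but oral dosing means that you won't have one.

The less obvious question is whether something you have turned off is really inactive, since a small remainder can matter to a sensitive detector. Unlit lamps can go on adding noise near 46 MHz, probably because their power supplies stay energised. Metabolite maps then lose SNR, while a comparison of lights on and lights off can look reassuring because both contain the interference.

For that to affect you, the switched-off room would have to be noisier than the room with its lighting breaker off. Your checks make exactly that comparison, repeatedly, at the right frequency and with the same fittings, and the two states agree.

So yes, expect your normal noise floor. The wall switch is sufficient in your room. Settle the participant, warn them about the darkness, close the door, switch off at the wall and run your usual prescan and maps.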